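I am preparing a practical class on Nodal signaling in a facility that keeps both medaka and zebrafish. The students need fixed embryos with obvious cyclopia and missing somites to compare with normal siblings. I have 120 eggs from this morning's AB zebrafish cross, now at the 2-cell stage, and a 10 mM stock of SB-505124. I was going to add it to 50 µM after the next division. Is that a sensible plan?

Most people would dose at the 4-cell stage, and here that is right. Waiting for the blastula stage matters in medaka, which have been reported to disintegrate when given SB-505124 earlier. Your eggs are zebrafish, which tolerate early treatment and come to resemble Nodal mutants.

Go ahead with 50 µM after the next division, using 5 µL of stock per 1 mL of final volume, and leave it in. Give siblings the same amount of solvent, raise both groups at 28 °C, and confirm the eye and somite defects before fixing.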